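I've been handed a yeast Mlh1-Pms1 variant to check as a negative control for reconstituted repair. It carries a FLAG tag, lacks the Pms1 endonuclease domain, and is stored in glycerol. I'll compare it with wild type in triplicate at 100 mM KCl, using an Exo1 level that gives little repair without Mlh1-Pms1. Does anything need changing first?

Excision the long way round the plasmid would be most people's concern, but the Exo1 level already limits that.

I do notice that I'm assessing a mutant under just one mild condition. Kind surroundings can let a weakened part perform normally. Some activation defects behave this way: an Msh2-Msh6 mutant can look proficient at 100 mM KCl and defective at 140 mM, possibly because low salt helps feeble contacts hold. Such a mutant needs both salts, matched across repair and nicking assays.

But that rescue needs a working nuclease waiting to be activated. My variant has no catalytic domain, and no salt concentration can supply one. There's no residual cutting for the buffer to flatter.

I'll run it at 100 mM as written, beside wild type and the reaction lacking Mlh1-Pms1. If it stays at background while wild type repairs, I have my negative control.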